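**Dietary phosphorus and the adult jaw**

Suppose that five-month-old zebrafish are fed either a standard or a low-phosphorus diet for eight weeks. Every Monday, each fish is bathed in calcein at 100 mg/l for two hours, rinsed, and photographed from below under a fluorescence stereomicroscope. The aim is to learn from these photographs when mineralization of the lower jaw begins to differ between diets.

The usual approach is to average the brightness of the whole jaw, but this counts skin as bone. Each side bears a disc and a row of breeding tubercles, whose dead, keratinized caps take up calcein. Shedding removes their signal within a day, and staining returns after 7–14 days. Weekly images can therefore show false losses and gains that no baseline subtraction corrects.

Exclude the tubercles by position:

1. Map them at every session in reflected light and fluorescence, adding a side view.
2. For each fish, remove from all images every area that ever bore tubercles, stained or not, plus a margin covering their glow.
3. Place bone and background regions outside this mask.
4. Calculate F = (mean bone − mean background) / mean fluorescent reference. Uptake is poststaining F minus prestaining F.

With a confocal microscope, exclude them by depth instead, masking the epidermis before projecting. The tubercles' share of the signal is unmeasured and these corrections rest on anatomy, so confirm any dietary effect by micro-CT or histology.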